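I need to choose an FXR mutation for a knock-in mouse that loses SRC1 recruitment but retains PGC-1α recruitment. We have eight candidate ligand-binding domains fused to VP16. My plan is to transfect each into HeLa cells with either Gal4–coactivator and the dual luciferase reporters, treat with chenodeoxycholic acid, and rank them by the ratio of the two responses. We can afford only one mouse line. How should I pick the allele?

First establish that wild-type FXR recruits both coactivators in your assay, which may require cotransfected RXR. Gal4 replaces the need for receptor DNA binding, but it does not replace FXR's partner. Your present mix could leave both responses at baseline, so you would be ranking noise. Switching to obeticholic acid may still leave PGC-1α silent.

1. Run wild type with and without unfused RXRα, exploring doses around 5 ng per well in 96-well plates at constant total DNA. Include vehicle, chenodeoxycholic acid and obeticholic acid. Experience is confined to one cell line and two coactivator constructs, so this step decides your conditions.
2. Fix the lowest RXR dose that reliably supports both responses, and use it for all alleles.
3. Calculate each allele's firefly/Renilla induction over its own vehicle control. Examine baselines and include empty VP16 with RXR.
4. Shortlist mutants that lose SRC1 induction while keeping PGC-1α induction near wild type.
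5. Test those separately against Gal4–RXR, since defective dimerization could also reduce signal.

Choose a reproducibly selective allele that still dimerizes. RXR may itself contact the coactivator, so confirm the selectivity independently before ordering the mouse.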